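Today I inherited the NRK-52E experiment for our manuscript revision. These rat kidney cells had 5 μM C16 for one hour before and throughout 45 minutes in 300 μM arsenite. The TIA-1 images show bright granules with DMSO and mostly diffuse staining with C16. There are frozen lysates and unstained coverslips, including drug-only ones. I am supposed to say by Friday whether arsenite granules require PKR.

Arsenite mainly activates HRI, so signaling alone would have predicted little change. But this C16 schedule can wipe out granules without reducing phospho-eIF2α. The diffuse TIA-1 might reflect nuclear proteins entering the cytoplasm, as happens after actinomycin D, and perhaps keeping freed mRNA dissolved.

My priority is therefore HuR staining on the spare coverslips, including the drug-only set. I'll calculate mean nuclear intensity over mean cytoplasmic intensity cell by cell, and take a decrease from DMSO as relocation.

Because the TIA-1 background shifts, I'll costain endogenous YB-1 and score total granule area × (mean granule intensity − adjacent cytoplasmic intensity). The lysates will tell me whether eIF2α phosphorylation held up. If so, the block is downstream of it or parallel to it.

Next I'll vary C16 concentration and lead time and plot granule signal against the HuR ratio, since I don't know how lower doses behave. Even close tracking would only be a correlation. On Friday I'll report the localization and blot, and explain that a PKR requirement awaits a knockdown.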